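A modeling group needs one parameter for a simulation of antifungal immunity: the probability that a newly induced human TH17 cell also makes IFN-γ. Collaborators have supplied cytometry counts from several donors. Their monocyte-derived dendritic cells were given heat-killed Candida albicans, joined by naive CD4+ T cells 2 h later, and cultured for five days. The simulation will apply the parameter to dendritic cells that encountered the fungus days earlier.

The natural first move is to calculate f = D / (D + S), where D counts IL-17+ IFN-γ+ cells and S counts IL-17+ IFN-γ-negative cells, and average over donors. To see why this falls short, follow how the counts arise.

First, fungal glucan engages dectin-1, and IFN-β transcription peaks at about 2 h. Second, IFN-β induces integrin β8, whose protein appears at about 8 h and peaks near 16 h. Third, αvβ8 works with MMP14 to release active TGF-β, which restrains IFN-γ in developing TH17 cells.

T cells begin responding when they are added. Early arrivals therefore probably receive their first instructions without that restraint, and the remaining days do not undo the effect. It follows that f is really f(t), where t is priming time. The dependence can be large enough to turn a clear majority into roughly a fifth. Averaging donors only estimates f(2 h) more precisely.

The procedure follows from this chain.

1. Because t matters most, prime cells from the same donors for 2 h and 48 h, with unstimulated controls. Co-culture 1:1 with naive T cells for five days and restimulate.
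2. Because activation is the delayed event, assay TGF-β with reporter cells at several times, including T cell addition. An ELISA on acidified supernatant measures the total pool and misses the change.
3. If missing TGF-β explains a high f, supplying it should lower f. Add 20 ng/ml active TGF-β1 to short-primed wells.
4. Conversely, 5 µg/ml blocking antibody against TGF-β receptor II should raise f in long-primed wells.
5. Report total IL-17+ frequency beside f, since one can hold steady while the other moves.

If these predictions hold, give the modelers the long-primed value with its priming time attached. The supporting evidence is narrow, and 48 h is not a proven optimum. Live fungi or other dendritic cell types would need their own time course.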